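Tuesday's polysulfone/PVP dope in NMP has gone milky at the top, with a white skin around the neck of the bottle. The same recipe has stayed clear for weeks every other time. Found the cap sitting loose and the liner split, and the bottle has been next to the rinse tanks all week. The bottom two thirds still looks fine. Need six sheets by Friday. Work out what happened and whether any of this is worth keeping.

Almost certainly, the dope has taken up water through the loose cap. NMP is hygroscopic, the air by the rinse tanks is humid, and a few percent of water is enough to precipitate polysulfone. That explains the skin at the neck and the clouding from the top down. With the recipe normally stable for weeks, I have no reason to suspect the ingredients.

I'll make a fresh batch today and keep this bottle out of Friday's six sheets. The bottom two thirds may look fine, but it could hold water without having reached its cloud point, which would shift pore structure and permeance. Stirring the top back in would only spread the water around.

At roughly 15 to 20 mL per hand-cast sheet, 150 mL should cover six with spares, depending on plate size. I'll use dried polymer and PVP, NMP from a well-sealed bottle, and a dry vessel with a new PTFE-lined cap. Stirring overnight at about 60 °C, then standing capped for several hours to cool and lose its bubbles, should let me cast tomorrow and rinse overnight.

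The old dope is only worth keeping for practice casts or as an emergency backup. For that, I'll clear the neck and draw from the bottom with a wide-bore syringe, without mixing the layers, into a dry vial. If that sample is hazy against a dark background or contains gel specks, it all goes to solvent waste. If it stays clear overnight and time runs out, I can cast it, compare permeance and rejection with an earlier good sheet, and label those sheets as moisture-exposed. Gentle sealed warming might clear a slight haze, but the water would still be there.

From now on, dope gets stored in a desiccator or dry cabinet away from the tanks. I'll also check the cap on the NMP stock before starting, in case it has been sitting in the same spot.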